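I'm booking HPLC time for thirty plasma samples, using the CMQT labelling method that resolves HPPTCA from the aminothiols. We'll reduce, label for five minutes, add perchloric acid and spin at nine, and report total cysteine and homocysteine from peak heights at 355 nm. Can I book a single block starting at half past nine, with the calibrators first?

Your first and last vials will spend very different times with surplus reagent, and an unfinished reaction would give the later ones more product. The bonding proteins SpyCatcher and SpyTag can apparently do this even after boiling in detergent, so stored samples overstate their coupling.

Something similar will happen in your queue. Leftover CMQT labels HPPTCA slowly in acid, probably through ring opening, and that peak grows for about five hours. To bias your results, however, the growth must affect a peak you report. HPPTCA elutes separately, ahead of your two thiols, which are labelled within minutes, before the acid goes in.

Book the single block and start injecting as planned. The five-hour wait at room temperature is needed for quantifying HPPTCA, and you can skip it for total aminothiols.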